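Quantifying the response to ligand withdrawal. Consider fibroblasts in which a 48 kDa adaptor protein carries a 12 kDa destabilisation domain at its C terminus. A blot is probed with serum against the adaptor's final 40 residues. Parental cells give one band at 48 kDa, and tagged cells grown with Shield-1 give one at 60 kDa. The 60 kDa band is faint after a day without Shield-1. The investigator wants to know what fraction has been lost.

A tag can destroy the epitopes of a serum raised against the end to which it is attached. When that happens, the fusion is invisible even in stabilised cells, and an empty lane reveals nothing about degradation. In these fibroblasts, however, the serum detects a band in stabilised cells at 60 kDa, the sum of adaptor and tag, and parental cells lack that band. The serum therefore recognises the fusion, and the fading can be read as loss of that protein.

Ordinary densitometry answers the question. Choose an exposure within the linear range, subtract local background from each 60 kDa band, and divide by the total protein signal for its lane. The fraction lost is then 1 − (normalised signal without Shield-1 / normalised signal with Shield-1). The stabilised tagged cells supply the denominator because tagging may itself alter abundance.

A dilution series of their lysate establishes both the linear range and the detection limit. Repeat the measurement on independent cultures, using the same serum, and report the mean and its spread.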